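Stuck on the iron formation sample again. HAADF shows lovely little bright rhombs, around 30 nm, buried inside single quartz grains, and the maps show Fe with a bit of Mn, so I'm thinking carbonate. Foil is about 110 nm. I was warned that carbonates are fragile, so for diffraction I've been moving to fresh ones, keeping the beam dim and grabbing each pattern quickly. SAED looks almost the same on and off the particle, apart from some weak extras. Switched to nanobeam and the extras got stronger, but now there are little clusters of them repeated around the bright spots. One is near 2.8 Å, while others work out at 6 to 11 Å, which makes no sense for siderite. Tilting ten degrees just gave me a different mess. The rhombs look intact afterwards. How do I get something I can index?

Let the beam amorphise the quartz, which your low dose is preserving. Each rhomb shares the beam path with about 80 nm of it, so double diffraction produces repeated clusters and false 6 to 11 Å spacings. Your 2.8 Å spot fits siderite (104).

At 200 to 300 kV, quartz tends to amorphise before siderite. The dose is uncertain, so try an expendable rhomb.

1. Record textures, any valence measurements and a starting pattern first, since this is irreversible.
2. Illuminate the whole selected area at ordinary imaging intensity, condensing gradually if needed but never fully.
3. Stop when the quartz spots become a halo near 4 Å. The clusters should vanish while the rhomb's spots stay put. New spots at 2.97 and 2.53 Å suggest decomposition to magnetite.
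4. Record nanobeam patterns on a zone axis, or every 1° over at least ±30°, recentring and irradiating again if quartz spots return. Siderite has a = 4.69 Å and c = 15.38 Å.

Test hematite too, since its (104) is nearby at 2.70 Å, using fresh quartz as your calibration.

If the rhombs fade too, use low-dose nanobeam at the thinnest edge, tilting until the quartz diffracts weakly. Use precession if available. If overlap still defeats you, have part of the foil thinned to 40 to 50 nm at low voltage, or crush some chert onto a carbon grid to expose rhombs at fragment edges.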